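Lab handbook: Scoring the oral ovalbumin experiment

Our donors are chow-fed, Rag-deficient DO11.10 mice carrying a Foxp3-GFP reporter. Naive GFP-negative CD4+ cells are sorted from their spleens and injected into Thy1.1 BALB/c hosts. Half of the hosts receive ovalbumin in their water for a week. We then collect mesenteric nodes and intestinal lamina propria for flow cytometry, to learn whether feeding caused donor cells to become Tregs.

Foxp3+ donor cells arise when naive cells convert or when existing Tregs persist and multiply. The second route matters when intact Rag-deficient DO11.10 mice are fed. Even without ovalbumin, their gut Treg percentage can top that of wild type, although the thymus has none and the spleen very few. Those cells depend partly on diet and look thymic by Helios, Neuropilin-1 and demethylation. Reports differ among labs, so anyone feeding intact mice should first check untreated animals for each tissue and diet.

Our experiment starts with sorted Foxp3-negative cells in marked hosts. The donors' gut Tregs never enter it, so the standard analysis applies.

1. Review the routine post-sort purity record, because it documents that the input lacked Foxp3.
2. Keep both host groups on the same chow and harvest them together, so that ovalbumin is the only planned difference.
3. Gate live, single CD4+ cells that are Thy1.2-positive, Thy1.1-negative and KJ1-26-positive. This excludes host Tregs and confirms the transgenic receptor.
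4. Set the GFP boundary using reporter-negative cells from the same tissue, because gut preparations can be autofluorescent.
5. Divide GFP+ donor events by all donor events for each mouse and tissue. Report absolute numbers too, since feeding also drives proliferation and plain-water hosts may yield few donor cells from the gut.
6. Compare fed hosts with plain-water hosts, treating each mouse as one replicate, because cells from one animal are not independent observations.
7. Report an increase as feeding-induced peripheral conversion, including any subsequent division of the converted cells. No Treg depletion or purified-diet donor group is needed, because sorting already supplied a Foxp3-negative starting point.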